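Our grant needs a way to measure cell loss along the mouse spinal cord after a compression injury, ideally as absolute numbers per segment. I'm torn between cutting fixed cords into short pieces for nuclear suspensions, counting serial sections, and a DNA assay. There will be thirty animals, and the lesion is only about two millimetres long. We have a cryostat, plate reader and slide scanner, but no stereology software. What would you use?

I'd use serial sections and a physical fractionator, which gives absolute numbers without stereology software and shows where the loss lies. Count specific cell types, because inflammatory cells and dividing glia can raise total nuclei while neurons die. That also rules out the DNA assay.

1. Perfuse with 4% paraformaldehyde, postfix overnight and sink in 30% sucrose. Mark segments by their roots before removing the cord, since injured tissue shrinks.
2. Freeze about 10 mm centred on the lesion, with several cords per block, including shams.
3. Cut transversely at 5 µm or as near as you reliably can. From a random start, keep an adjacent pair every 100 µm through the lesion and every 200 µm beyond it.
4. Stain with DAPI and NeuN, adding Sox10 for the oligodendrocyte lineage, then scan and align the pairs in Fiji.
5. In systematically placed frames, count nuclei present in one section but absent from its partner. Divide by the section and area sampling fractions, aiming for 100 to 200 counts per segment.

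Pilot three cords to cost the counting time. Injury can suppress NeuN in surviving neurons, so check some Nissl sections too.

Suspensions from 1 mm pieces are the better choice if speed matters more than anatomy, or your cryostat can't deliver intact pairs, but they give only two samples across the lesion. Cutting and handling many small pieces may also lose nuclei, so before reporting those counts as absolute, compare their sum in a few uninjured cords with the same segments ground whole from matched animals.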